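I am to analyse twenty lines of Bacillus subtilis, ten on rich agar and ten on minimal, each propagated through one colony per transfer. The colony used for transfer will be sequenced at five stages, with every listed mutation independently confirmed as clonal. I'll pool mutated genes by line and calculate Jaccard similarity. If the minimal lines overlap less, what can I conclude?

Pooling over time makes me pause, since a score can be dragged down by passing entries. In mixed populations, mutations that surface once and vanish pad the union, so the treatment with more of them looks less parallel.

That takes variants that can be lost, or false calls. Mine will be verified, and a mutation carried by the whole founding colony passes to all its descendants, barring rare reversion or deletion. Each pooled list is therefore a record of lasting changes.

I'll use the full lists and permute line labels. A clear gap would mean that fixed changes overlap less on minimal agar, without showing that selection is responsible.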